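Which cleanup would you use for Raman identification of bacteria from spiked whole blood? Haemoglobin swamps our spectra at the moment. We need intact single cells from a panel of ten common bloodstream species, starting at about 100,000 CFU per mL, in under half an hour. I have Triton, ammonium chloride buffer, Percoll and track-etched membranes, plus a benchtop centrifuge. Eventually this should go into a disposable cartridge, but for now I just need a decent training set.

I'd use brief Triton lysis followed by centrifugation and washing. It removes both red and white cells, and at your counts you can afford some losses.

1. Mix 1 mL blood with 9 mL of 0.1% Triton X-100 in water for two minutes, until translucent.
2. Spin at 4,000 g for ten minutes, leaving about 100 µL behind because the pellet may be invisible.
3. Transfer to a microtube and wash once with 1 mL PBS and twice with water, spinning at 10,000 g for two minutes each time.
4. Resuspend in 10 to 20 µL and dry 1 µL spots on calcium fluoride or an aluminium-coated slide.

That takes about 25 minutes. Check recovery of each species by plating and microscopy first, especially pneumococcus, Haemophilus or Neisseria, which detergent can damage.

If any suffer, switch the whole panel to ten minutes in ammonium chloride, which is gentler but leaves white cells and platelets. Percoll helps if debris persists, at a cost in time and yield. Track-etched membranes suit the eventual cartridge, but can clog, and bare polycarbonate gives a strong Raman background unless metal coated.

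Put every training strain through the same blood preparation, include unspiked blanks so you can reject debris, and validate on separate donors and days. Otherwise the classifier may learn your batches instead of your species.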